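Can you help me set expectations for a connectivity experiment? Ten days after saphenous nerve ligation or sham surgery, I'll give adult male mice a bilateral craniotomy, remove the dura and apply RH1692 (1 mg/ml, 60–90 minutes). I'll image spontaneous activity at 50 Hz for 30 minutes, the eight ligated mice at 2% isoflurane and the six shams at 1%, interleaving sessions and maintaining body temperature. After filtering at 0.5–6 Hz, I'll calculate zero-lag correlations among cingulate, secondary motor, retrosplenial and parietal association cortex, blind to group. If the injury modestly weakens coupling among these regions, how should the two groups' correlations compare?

I first want to know what will generate the correlations. In anaesthetised cortex, voltage-sensitive dye signals at 0.5–6 Hz are dominated by large, shared fluctuations in membrane potential, and their pattern depends strongly on anaesthetic depth. Here every ligated mouse receives 2% isoflurane and every sham receives 1%, so injury and depth are completely confounded.

At around 1%, I would expect fairly continuous slow activity, with travelling waves and some regional independence. At 2%, a mouse is usually well into burst suppression, in which near-silent periods alternate with large bursts that recruit much of the cortex almost together. Cingulate, secondary motor, retrosplenial and parietal cortex would all switch on and off in concert. Those transitions carry plenty of power within the filter band, so they would dominate the variance and raise zero-lag correlations.

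Is that enough to change the answer? It only has to exceed a modest injury effect, and a switch into burst suppression is among the largest changes in cortical synchrony I could impose. Interleaving, blinding and temperature control do not remove it. Nor could I adjust for dose statistically, because the groups share no dose.

I also wonder whether 2% might suppress activity so completely that noise dominates and correlations fall. That could happen in an unusually deep animal, but even occasional large bursts would carry much of the variance over 30 minutes, so I consider it the less likely outcome.

I therefore expect the ligated mice to show higher correlations than the shams across most region pairs, even if the injury truly weakens coupling. I would image both groups at the same concentration, around 1–1.25%, and confirm comparable states from EEG or the dye traces. If 2% is needed for surgery, I would use it in both groups and allow the same equilibration period at the lower dose before recording.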